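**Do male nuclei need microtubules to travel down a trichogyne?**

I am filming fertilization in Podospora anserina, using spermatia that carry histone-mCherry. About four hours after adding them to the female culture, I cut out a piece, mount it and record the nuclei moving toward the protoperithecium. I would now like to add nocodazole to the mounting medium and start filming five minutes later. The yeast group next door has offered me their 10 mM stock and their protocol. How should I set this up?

**Best answer**

Most people would copy the yeast dose of about 50 µM. In Podospora, though, bundles can survive even 175 µM, and they may keep carrying nuclei, making migration look microtubule-independent. Expect to need about 350 µM for immediate depolymerization.

Make your own stock at 10 mg/mL (33 mM) in DMSO, because the borrowed one would give 3.5% solvent. Use 10.5 µL per mL of final medium, dilute just before mounting and check for crystals. Give controls the same 1.1% DMSO.

Before scoring anything, mount tubulin-GFP females in about 30, 60, 120, 175 and 350 µM. Choose the lowest dose that clears the trichogyne bundles within your five minutes. Do this even though you have a starting figure, since the evidence is thin, other labs' results are mixed and the dose may not transfer.

Then film tubulin and nuclei together. Score the fraction migrating, leading-edge speed and maximum nuclear length over whole recordings, as untreated nuclei also pause at septa. If they stop, look for recovery after washout, because a high dose could be toxic.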